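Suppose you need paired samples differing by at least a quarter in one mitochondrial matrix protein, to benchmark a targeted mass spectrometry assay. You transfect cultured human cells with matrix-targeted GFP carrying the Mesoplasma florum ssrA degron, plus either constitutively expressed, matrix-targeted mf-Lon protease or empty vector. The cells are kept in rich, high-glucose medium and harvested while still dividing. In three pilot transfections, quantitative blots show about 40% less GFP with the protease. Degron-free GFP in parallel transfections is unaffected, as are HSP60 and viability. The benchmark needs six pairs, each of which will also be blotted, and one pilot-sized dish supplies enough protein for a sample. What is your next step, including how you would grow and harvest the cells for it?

You need a difference of at least 25%, and three pilots gave about 40%. Degron-free GFP was unchanged, which argues against the protease plasmid simply competing for expression or import. Steady HSP60 and viability make general mitochondrial damage an unlikely explanation too. So the question is whether anything in the pilot conditions needs changing.

Less protease plasmid could shrink your margin. Much more might deepen the loss, but the gain could flatten as import becomes limiting, and you might start stressing the mitochondria. More reporter could outrun the protease and narrow the difference. Your present amounts already sit somewhere useful.

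Timing works similarly. Harvest much earlier and the protease may not have accumulated, while much later the cultures crowd and transient expression fades. Division does dilute GFP in both dishes, so slower growth might let degradation count for more. But you measured the 40% in dividing cells, which means that cost is already included.

The same goes for the medium. Lowering glucose or switching to galactose would push the cells toward respiration and could alter import and turnover in either direction. That would matter if you were studying mitochondrial physiology, but the benchmark only needs a known difference between two lysates. Larger dishes offer nothing either, since one pilot dish supplies a sample and scaling up can change transfection efficiency.

That leaves ordinary variation between transfections, which could bring an occasional pair close to the threshold. You are blotting every pair anyway, so you will see it if it happens.

I would go straight to making the six pairs as independent transfections, with the same dishes, seeding density, DNA amounts and rich, high-glucose medium. Harvest both members of each pair together at the pilot time, while they are still dividing. Split each lysate so that the blot and the mass spectrometer see the same material, and compare the assay with that pair's own blot ratio. I am quite confident this will give you the difference you need without another pilot.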